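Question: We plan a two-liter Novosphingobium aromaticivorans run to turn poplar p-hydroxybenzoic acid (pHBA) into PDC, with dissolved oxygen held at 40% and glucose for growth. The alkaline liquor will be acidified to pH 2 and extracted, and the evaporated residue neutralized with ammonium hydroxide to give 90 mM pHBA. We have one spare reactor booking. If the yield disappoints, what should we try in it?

Best answer: Most people would increase aeration, but oxygen controlled at 40% is unlikely to be limiting.

Look instead at the step where you titrate everything the solvent picked up. Strong acidification makes many acids extractable, evaporation retains the nonvolatile ones, and neutralization turns them all into salts. Concentrating the substrate then concentrates a cation load that never appears in the recipe.

Here that cation is ammonium, at perhaps four per pHBA, or about 360 mM in your feed. This organism's conversion begins to falter around 100 mM. Unidentified acids are the probable source of the demand, and may do harm of their own. Repeating the run with more of the same feed would add to the burden and waste your booking.

Spend it on a more selective preparation. Bring fresh liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate. For 1.6 L of solvent, back-extract with about twenty 200 mL portions of plain water, topping up the solvent to keep at least 500 mL and assaying portions to track recovery. Concentrate to about 75 mM pHBA and neutralize. If ammonium per pHBA is near 1, dilute to 45 mM and feed stepwise, staying below 20 mM in the reactor. If it is well above 1, repurify first.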